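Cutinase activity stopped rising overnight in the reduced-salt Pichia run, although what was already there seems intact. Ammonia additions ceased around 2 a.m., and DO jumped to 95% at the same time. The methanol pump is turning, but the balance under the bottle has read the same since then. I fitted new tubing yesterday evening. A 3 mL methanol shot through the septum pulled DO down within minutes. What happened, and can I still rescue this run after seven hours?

Your culture almost certainly ran out of methanol at 2 a.m. because the pump stopped delivering. The flat balance shows that nothing left the bottle, and the response to the shot shows that the cells can still use methanol, so the run is very likely recoverable.

Disconnect the line aseptically, pump into a measuring cylinder, and check these in order:

- The new tubing may have crept out of the rollers or have the wrong wall thickness. Reseat or replace it and adjust the occlusion.
- A loose connector or raised dip tube may be drawing air. Secure it and reprime.
- A kink or blocked bottle vent may be stopping flow. If loosening the cap helps, replace the vent filter.

Until it is fixed, use a spare pump or give shots of 1 to 2 mL per litre, waiting for DO to rebound each time. Restart at about half the previous rate and ramp up over two to four hours. Pause the feed occasionally: DO should rise within a minute or so if methanol isn't accumulating. Don't try to make up the missed feed.

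Ammonia demand should return first, followed by rising activity. Save a sample now, and harvest if activity falls or stays flat after 12 hours of feeding. Before leaving tonight, confirm that the bottle is losing the expected 0.79 g per mL fed.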